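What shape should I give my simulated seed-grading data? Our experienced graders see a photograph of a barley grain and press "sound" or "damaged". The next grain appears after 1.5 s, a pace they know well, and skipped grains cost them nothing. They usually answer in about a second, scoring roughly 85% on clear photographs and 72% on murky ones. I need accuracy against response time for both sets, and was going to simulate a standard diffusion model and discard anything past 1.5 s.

Draw both curves peaking early, then sliding to roughly 50% at 1.5 s, with clear photographs falling further. Include very few skips. Even without penalties, people who know the time limit can accept steadily less evidence as it approaches, so their last answers are almost guesses. Your truncated model would level off above chance, potentially about 20 percentage points too high.

This pattern comes from motion judgements, and labs disagree about it. Check pilot data for rare skips and a fitted curve reaching about chance at 1.5 s itself.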